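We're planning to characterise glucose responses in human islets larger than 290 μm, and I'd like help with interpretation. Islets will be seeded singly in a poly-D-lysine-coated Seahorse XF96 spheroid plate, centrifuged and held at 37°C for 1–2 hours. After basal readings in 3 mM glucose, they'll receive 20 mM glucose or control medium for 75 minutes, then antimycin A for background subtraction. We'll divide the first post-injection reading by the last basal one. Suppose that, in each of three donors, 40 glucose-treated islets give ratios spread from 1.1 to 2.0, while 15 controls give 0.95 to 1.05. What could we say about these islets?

Let's start with whether the wells could manufacture this spread. Centrifugation and poly-D-lysine position and hold each islet, but an injection could still nudge it relative to the sensor, and the added medium could disturb oxygen or temperature. Our controls experience all of that and move by only 5%, while the treated islets rise by 10 to 100%. Handling noise would need to be several times larger, and confined to glucose wells, to explain the result. Fixed differences in islet size or sensor gain largely cancel in each islet's own ratio.

Next we take what the controls don't share. Glucose adds about 17 mOsm, roughly a 6% change, which is too mild to plausibly double respiration. Since 20 mM is near the top of the response curve, small delivery errors matter little. Antimycin comes afterwards, so it can only affect us through the subtraction. An error there rescales a response while leaving controls near 1, but turning a 10% rise into a 100% rise would mean losing about nine-tenths of the basal signal. That is unlikely with islets this large.

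Size does raise a question about diffusion and timing. Glucose penetrates on a scale of minutes, and oxygen supply to the core can be limiting, so a slow or very large islet might score low on the first reading. This could contribute to the ranking, though it would still reflect a difference in how those intact islets respire. We can see how much by plotting the ratios against diameter and inspecting the 75-minute traces we already collect.

We can therefore say that large islets from the same donor differ in their early respiratory response to glucose, from about 10% above basal to a doubling, well beyond assay variation, and that this holds in all three donors. The ratio alone doesn't establish the cause, or differences in plateau respiration or insulin secretion.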